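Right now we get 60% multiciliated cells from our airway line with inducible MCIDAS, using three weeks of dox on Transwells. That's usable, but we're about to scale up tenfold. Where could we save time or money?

I would first shorten the induction, then cut insert use. Dox is cheap, so the savings lie in culture days, Transwells and medium. Before scaling, run one small comparison against your current protocol, with three inserts per condition.

- Try 4, 7 and 14 days of dox, scoring on days 10, 14 and 21. MCIDAS acts early, so a pulse may suffice, though cilia still need time to mature. Harvesting on day 14 would cut the induction period by a third.
- Test coated plastic if your assay does not need an air interface or basal access. Forced MCIDAS may work submerged, and this could be your largest saving. Otherwise, compare insert formats by cost per square centimetre.
- Expand in flasks and seed inserts near confluence, so they spend fewer days just growing cells.
- Try 10 µM DAPT for the first week. It may raise the yield, although the gain could be small because MCIDAS acts downstream of Notch.
- If you feed daily, try three times weekly with fresh dox.

Choose on cost per usable ciliated cell, checking beating as well as staining, and confirm the combined changes once in the final format. Bank enough cells at one passage for the whole campaign, since inducible transgenes can silence during expansion. At 60%, I would not delay the scale-up to chase efficiency.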